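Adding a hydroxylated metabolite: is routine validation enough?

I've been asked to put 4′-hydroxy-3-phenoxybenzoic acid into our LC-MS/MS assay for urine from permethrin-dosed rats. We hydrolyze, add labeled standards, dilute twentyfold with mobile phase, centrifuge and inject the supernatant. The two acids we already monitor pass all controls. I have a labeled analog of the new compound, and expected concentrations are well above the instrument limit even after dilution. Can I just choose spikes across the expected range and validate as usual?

Yes, go ahead. This compound does need special care when urine is extracted on a polymeric sorbent. Oasis HLB with an acidic wash and ethyl acetate elution can lose around nine tenths of it while other analytes look fine, and in that setting you would compare sorbents before picking spikes. You dilute, spin and inject, however, so there is no extraction sorbent to lose it on.

Your ordinary procedure applies:

1. Optimize a quantifier and a qualifier transition with the pure standard. Confirm that the peak elutes clear of the solvent front and of your other analytes.
2. Run urine from several undosed rats to look for interfering peaks. Also run a blank containing only the labeled analog, to check that it contributes no meaningful native signal.
3. Prepare calibrators in blank urine across the expected range, adding the labeled analog at your usual step. Quantify using the ratio of analyte area to internal standard area.
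4. Make controls at the intended quantitation limit and at low, middle and high concentrations. Run replicates on several days and apply your normal accuracy and precision criteria.
5. Spike prepared blanks from both dilute and concentrated urines, and divide each area by that of a matching solvent standard. This gives the matrix factor. Dilution usually eases ion suppression, but confirm that the lowest control still gives an adequate peak and that the labeled analog tracks any change.
6. Verify that hydrolysis releases the new metabolite adequately, since phenols are often excreted as glucuronides and sulfates. Use urine from dosed animals for this, because a spike of free compound does not test the enzyme.
7. Finish with carryover, storage stability and dilution checks, and confirm that the two original acids still pass.

If those checks pass, start running your samples with the preparation you already have.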